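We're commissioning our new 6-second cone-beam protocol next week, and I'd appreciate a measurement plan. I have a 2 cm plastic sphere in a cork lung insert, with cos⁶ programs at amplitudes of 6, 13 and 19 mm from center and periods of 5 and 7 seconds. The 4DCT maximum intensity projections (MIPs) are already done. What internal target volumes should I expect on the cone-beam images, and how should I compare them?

Plan for your largest motion to give a smaller contour than your smallest. Once the excursion is large, the few projections showing inhale produce only a weak smear, and the outline suddenly retreats to the exhale position, even with a full breath scanned.

1. Check the MIPs against πd³/6 + πd²A/2, using diameter d and amplitude A. They should approach 8.0, 12.4 and 16.1 cc.
2. Predict about 8 cc at 6 mm, but only 5 cc at 19 mm, which is 1.2 times the motionless sphere. Leave 13 mm to measurement, since the drop comes somewhere between 10 and 15 mm. That range rests on one scanner model, so add settings around it.
3. Keep metal artifact reduction off, as it can bring the drop on earlier. Contour at −600 HU and edit artifacts with the lung window held constant.
4. Repeat the 7-second runs, because each misses part of a cycle and volumes may differ by a few cc.
5. Match on the stationary phantom body. Expect Dice near 0.8 for intact envelopes and around 0.3–0.5 for collapsed ones.
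6. Verify any shortfall with a 60-second acquisition, and never accept the smaller contour as the motion envelope, however solid it looks.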